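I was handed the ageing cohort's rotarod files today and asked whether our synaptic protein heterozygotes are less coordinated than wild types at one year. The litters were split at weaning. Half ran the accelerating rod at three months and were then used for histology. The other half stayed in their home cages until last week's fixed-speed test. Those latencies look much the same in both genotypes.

Can I take this similarity at face value? I would hesitate if these mice had been on the rod before, since practice can help mutants more than controls and close a real gap. But the three-month sessions involved the other half of each litter. The animals I am analysing met the apparatus last week and brought no rod skill with them.

I will fit the usual repeated-measures model with genotype, sex and speed. If it agrees with the plots, I will report no detectable impairment at one year and give the confidence interval.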